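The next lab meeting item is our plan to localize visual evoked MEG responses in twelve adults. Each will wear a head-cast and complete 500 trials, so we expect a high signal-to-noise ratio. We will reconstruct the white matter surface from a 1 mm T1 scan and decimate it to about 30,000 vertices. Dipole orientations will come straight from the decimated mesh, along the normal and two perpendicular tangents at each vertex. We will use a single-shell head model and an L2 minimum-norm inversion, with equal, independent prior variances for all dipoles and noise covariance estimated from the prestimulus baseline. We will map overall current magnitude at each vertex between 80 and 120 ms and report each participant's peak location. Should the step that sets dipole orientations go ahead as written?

The natural worry is that decimation distorts surface normals. On a mesh of 30,000 vertices, they can tilt away from the true cortical normal, especially in tight folds. If we fixed one dipole along each normal, that could shift our peaks, and with head-casts and 500 trials the error might well be noticeable.

But we are fitting three perpendicular dipoles at each vertex, and together they can represent a current in any direction. Tilting the normal only rotates the axes we use to describe that current.

Could the inversion still favour one axis? It would if we penalized the tangents more heavily, as in a loose orientation constraint. Our priors are equal and independent, however, so the L2 penalty depends only on the length of each current vector, which rotation leaves unchanged. The fit to the data is also unchanged, because the lead fields rotate with the axes and the noise covariance is estimated at the sensors.

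We might also wonder about MEG's weak sensitivity to currents directed radially in the head. That limitation comes from the physics and stays the same whichever local axes we choose. Likewise, minimum norm's preference for superficial sources may affect our peaks, but better normals would do nothing to alter it.

That leaves the readout. Reporting only the normal component would bring the mesh error back in, but we are mapping overall magnitude, the length of the three-component vector. That is unchanged at every time point between 80 and 120 ms, so each participant's peak is unchanged too.

So yes, we should set the orientations as written. More accurate normals would give us the same maps and peak locations to numerical precision, and we can be very sure of that because it follows directly from the mathematics of our estimator.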